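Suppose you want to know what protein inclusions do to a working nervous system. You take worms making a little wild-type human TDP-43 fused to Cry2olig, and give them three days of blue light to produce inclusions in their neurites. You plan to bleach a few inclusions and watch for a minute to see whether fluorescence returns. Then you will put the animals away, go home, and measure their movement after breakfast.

Think about what happens while you sleep. For six hours of darkness, those inclusions remain, and a bleached spot stays bleached over your minute of watching. Yet by about twelve hours they have faded away. Perhaps they fall apart, or perhaps neurons digest or eject them. That remains open.

So have the light end at breakfast, start measuring then, and finish inside six hours. Bring along unlit fusion worms and lit Cry2olig-only worms, since both have movement defects of their own.

Is that sure to work? No. Starting immediately is practical and avoids the long night, but it has not been established to give better results than waiting. Laboratories also disagree in their findings, so test your strain. Count inclusions along a fixed length of intact neurite at zero, six, twelve and twenty-four hours and at your assay's end, with unchanged settings, fresh cohorts and unlit siblings of matching age.

Make lights-off your starting time, and permit a wait only when your counts show that the inclusions outlast the assay.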